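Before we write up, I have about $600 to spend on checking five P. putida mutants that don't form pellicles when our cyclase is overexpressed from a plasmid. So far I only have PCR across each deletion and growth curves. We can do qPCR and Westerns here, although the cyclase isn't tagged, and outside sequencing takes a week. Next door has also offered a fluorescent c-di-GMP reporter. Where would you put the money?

I would put most of it into complementation, after checking that the mutants still carry a working cyclase plasmid. Your PCRs and growth curves can't exclude a broken plasmid or a second mutation, and cyclase overexpression favors both.

First, spend about $100 on whole-plasmid sequencing from the five mutants and the parent, passing the plasmids through E. coli if the preps are poor. While waiting, reintroduce verified plasmid into each plasmid-free mutant. Use triparental mating if it is mobilizable, a cheap precaution because electroporation may rearrange some pBBR1 cyclase plasmids. Streak about 50 clones each and test three of each colony type. Any mutant that now consistently forms pellicles drops out.

Allow about $300 to restore each remaining gene under its own promoter, using mini-Tn7 or a compatible plasmid, with empty-vector controls. Restored pellicles are your best evidence that the deletion is responsible. Order the primers now, as this will take two or three weeks.

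Borrow the reporter too, provided its replicon and marker are compatible. Compare each mutant with the parent, with and without cyclase, dispersing clumps before reading. A high signal suggests a defect downstream of c-di-GMP, while a low one points to cyclase expression, activity or c-di-GMP turnover.

Keep the last $200 for genome sequencing of a mutant that fails to complement, alongside the parent, and consider polarity if its gene is in an operon. I would skip Westerns, which need a tag or antibody, and save qPCR for mutants with low reporter signal.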